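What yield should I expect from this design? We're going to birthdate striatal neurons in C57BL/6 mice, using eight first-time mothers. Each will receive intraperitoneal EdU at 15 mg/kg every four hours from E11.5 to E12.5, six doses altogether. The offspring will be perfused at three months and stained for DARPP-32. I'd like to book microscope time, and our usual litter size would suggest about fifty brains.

Your estimate carries an ordinary breeding yield over to mothers who will be treated around the clock. Whenever offspring must be born and nursed after such a series, the treatment can decide how many remain, and a timetable that marks embryos thoroughly may deliver very few adults.

I suspect that fifty is far too high, and you could get almost none. In ICR dams, which are robust mothers, your dose and spacing lose nearly all pups to stillbirth or abandonment in this window, though about 60% survive the same series a day earlier. Whether the drug or the handling is responsible is unknown. I can't give you a figure for C57BL/6, but looking at striatum offers no protection, since the whole litter is exposed.

Find a schedule that the pups survive before worrying about missed S phases. Start with four injections of 15 mg/kg, six hours apart, in a couple of pilot dams. In ICR mice this gives viable pups and about five times the subplate labeling of one pulse. Record stillbirths and abandonment through nursing, and reduce the number of injections further if losses are heavy. Check striatal labeling against a single-injection control at birth, and book the microscope from the number actually weaned.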